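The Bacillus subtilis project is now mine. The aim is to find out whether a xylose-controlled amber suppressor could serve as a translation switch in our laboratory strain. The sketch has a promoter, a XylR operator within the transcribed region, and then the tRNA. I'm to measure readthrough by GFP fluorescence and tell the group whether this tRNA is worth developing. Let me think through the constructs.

A quick build and a dark plate could make me reject a perfectly good tRNA. In E. coli, supP can lose its entire function when joined directly to the transcribed operator of the LldR promoter, even though RNase P routinely trims natural leaders. An intervening hammerhead ribozyme gets it working again. That experience doesn't tell me how XylR and Bacillus will behave, but my sketch has the same layout and no evidence in its favor.

First, I'll leave the operator where repression needs it.

Second, and most important, I'll put a hammerhead between operator and tRNA. Its 5′ arm will pair with the tRNA's leading bases, and it will cut right before the first nucleotide. I won't count on a natural leader instead, since that would need its own validation.

Third, I'll set up constitutive GFP with a single amber codon at a tolerant position, in a host with normal release factors and no resident suppressor.

Fourth, I'll make four strains in that background, carrying the direct fusion, the ribozyme version, a constitutively expressed suppressor, or no suppressor. I'll grow each with and without xylose and divide fluorescence by optical density.

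Fifth, I'll read the outcome by rules fixed now. If the direct fusion gives plenty of induced signal over the no-suppressor strain, with leak I can accept, I can keep it. If it is feeble and the ribozyme version works, I take the ribozyme version. If only the constitutive suppressor lights up, I go back over the promoter and the ribozyme design. If everything is dark, I troubleshoot the assay before judging the tRNA.

This panel will tell me whether the fusion fails, without telling me why. That is enough to choose a construct. I'll order the hammerhead cassette as my main design, along with the three comparators.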